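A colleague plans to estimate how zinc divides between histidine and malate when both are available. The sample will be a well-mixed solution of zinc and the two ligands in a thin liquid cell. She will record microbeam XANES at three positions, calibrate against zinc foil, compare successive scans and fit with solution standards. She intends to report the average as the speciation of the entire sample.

The question for a reviewer is whether three small spots can speak for all of the zinc. That step can fail in zinc-rich spinach leaves, where microbeam points may resemble each other even though hotspots look like zinc histidine and ground tissue looks more like zinc malate. A leaf has compartments that can hold different amounts and forms of the metal, so claims about the whole leaf normally need a bulk spectrum.

Here the sample is a well-mixed solution. Every volume the beam passes through has the same composition as the rest of the cell, and there is no separate pool for the chosen positions to miss. A wider beam would measure more of the same liquid, and a map of zinc intensity would add nothing about coverage.

Her existing controls are the appropriate ones. The foil matters because the two complexes have edges only about 1 eV apart, and successive scans check for beam damage. She should proceed as planned and report the averaged fit for the whole solution.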